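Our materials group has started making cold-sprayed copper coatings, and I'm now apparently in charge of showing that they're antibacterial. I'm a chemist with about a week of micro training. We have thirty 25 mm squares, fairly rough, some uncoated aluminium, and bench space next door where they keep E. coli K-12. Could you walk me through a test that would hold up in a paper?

I'd run a small-droplet survival test against your aluminium, adapted from ISO 22196. Use three coupons per material at 0, 30 and 120 minutes, repeated on three days with fresh cultures. That takes 27 copper squares and leaves three for a pilot. You'll need as many aluminium ones, ideally blasted to similar roughness. Have someone next door supervise your first run.

Degrease the coupons, soak in 70% ethanol and dry in a sterile dish, keeping the time since spraying consistent because the oxide matters. Grow K-12 overnight in LB at 37 °C, wash twice, and resuspend in PBS at about 10⁸ CFU/mL (OD600 roughly 0.1 to 0.2, confirmed by plating). Washing matters because broth binds copper. Apply 50 µL, cover with a sterile 20 mm square of polyethylene film, and hold at room temperature in a humid box.

At each time, drop coupon and film into 10 mL of Dey-Engley neutralising broth in a wide pot with glass beads. Sonicate in a bath for a minute and vortex for another. Promptly spread 100 µL of the neat liquid and three tenfold dilutions on duplicate LB plates, incubate for 24 to 48 hours, and count those with 30 to 300 colonies, or the neat plates if all are sparse.

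Use the pilot for the two controls reviewers will want. First, show that time-zero recovery is similar from both materials, ideally above half the inoculum, since cells trapped in pores look like kills. Second, spike extract from an uninoculated copper coupon with a few thousand CFU/mL and check that counts match fresh neutraliser after 30 minutes. If they fall, try adding 1 mM EDTA and recheck.

Report log reduction against aluminium at each time, with days as your replicates. Three logs is a common benchmark. Record blank plates as below 100 CFU per coupon. State the recovery method too. Extraction into liquid is standard, but it may finish off copper-injured cells that would recover directly on agar, and neither control detects that. Before claiming complete kill, expose a few extra coupons of each material for 120 minutes, lift the film and press them onto LB agar, reporting any growth separately.

Copper sheet makes a useful positive control. For a broad antibacterial claim, add Staphylococcus aureus through a containment level 2 lab, and for touch surfaces, add an uncovered drying test.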